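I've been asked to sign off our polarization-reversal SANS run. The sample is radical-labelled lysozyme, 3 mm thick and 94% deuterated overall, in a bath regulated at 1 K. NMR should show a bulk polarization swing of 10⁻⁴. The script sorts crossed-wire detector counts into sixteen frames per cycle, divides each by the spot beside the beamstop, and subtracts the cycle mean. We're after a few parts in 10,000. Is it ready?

Temperature drift over a long run comes to mind first, but the bath is regulated.

What bothers me is the division. It takes a small patch of the instrument as a steady reference. If that patch has a rhythm of its own, tied to the acquisition, every point inherits it, and removing a constant afterwards won't help.

How much should the spot really change? For this material, ΔT/T is about 0.1ΔP, or 10⁻⁵. Yet wire detector pixels can swing by about 7 × 10⁻⁴ in step with the frames, probably through the readout. Their phases differ between rows, but a spot covers too few rows to average them out. If ours is similar, I'd be imposing a false correction seventy times the real one, and larger than our signal. Even without dividing, the spot's modulation can travel along the wires into low Q.

Not ready, then. I'll delete the spot normalization and trim the leakage. I'll add a matched solvent run with comparable counts, keeping the microwave cycle, trigger, sixteen frames, geometry and beamstop unchanged. With both runs on one scale, the script must subtract each run's own cycle mean, and then take the blank's time-dependent remainder from the protein's at each Q.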